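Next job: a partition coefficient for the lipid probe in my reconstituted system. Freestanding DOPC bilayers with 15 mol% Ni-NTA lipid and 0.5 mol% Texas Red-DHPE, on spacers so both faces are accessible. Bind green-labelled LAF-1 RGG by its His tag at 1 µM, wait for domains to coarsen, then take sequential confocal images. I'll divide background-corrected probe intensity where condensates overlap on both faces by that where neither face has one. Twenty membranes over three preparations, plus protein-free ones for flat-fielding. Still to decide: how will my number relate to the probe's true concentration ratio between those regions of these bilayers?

Let's write intensity as probe per unit area times brightness per molecule. We have chosen regions where both leaflets are in the same state, so no uncovered leaflet dilutes the contrast. Now suppose our number turns out wrong despite perfect flat-fielding. Working backwards, we would suspect a brightness change under the protein, which protein-free membranes cannot show.

Could the green dye cause it? With sequential imaging, we excite Texas Red while the green dye is essentially unexcited, so we get no appreciable energy transfer or bleed-through. Transfer from red to green is energetically unfavourable, so we can dismiss that too.

Nickel is a better candidate, because it quenches dyes within roughly a nanometre and His tags can gather it. But uniform quenching cancels, and only the difference between regions matters. At 15 mol%, we already have roughly 0.2 nickel lipids per square nanometre, whereas even a dense protein layer probably has only a few hundredths of a chain in that area, each holding a few nickels. We would expect modest enrichment and extra dimming of roughly a few percent to a tenth. That matters if our ratio is 0.95, but would not explain one near 0.5 or 0.7.

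So we should expect the number to approximate the true condensate-to-surroundings concentration ratio in these bilayers, with no factor-of-two correction and at most a modest downward bias. We should measure flat domain interiors away from edges. If the contrast is slight, comparing Texas Red lifetimes in the two regions would check for differential quenching.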